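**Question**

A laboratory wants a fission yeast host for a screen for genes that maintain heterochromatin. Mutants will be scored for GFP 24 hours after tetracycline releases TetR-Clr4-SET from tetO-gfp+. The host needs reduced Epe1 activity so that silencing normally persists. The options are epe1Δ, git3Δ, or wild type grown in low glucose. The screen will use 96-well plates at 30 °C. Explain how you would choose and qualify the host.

**Model answer**

Two of the options reach the target indirectly, through a pathway that controls other things as well. Such routes may change how well a state is set up, and a test of maintenance is interpretable only when that state was there to be maintained. Otherwise, failure to establish it and failure to keep it give the same final signal.

In this screen, bright wells would be called maintenance mutants. A host with weak initial silencing would give bright cells without any loss of memory, obscuring real hits and inviting false ones. Low glucose also slows division, which can make the remaining silencing look more durable.

I would choose epe1Δ, which starts silenced and remains mostly off at 24 hours. Neither git3Δ nor low glucose substitutes for it. Both increase spreading at a native boundary, yet both weaken silencing of this reporter before release, for an unknown reason. Expressing results relative to the initial off fraction would not restore equivalent chromatin. To qualify the host, I would run cytometry without tetracycline, fix the off gate at the 99th percentile of GFP-negative cells, and require its whole distribution to match silenced wild type, well apart from an unsilenced control.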